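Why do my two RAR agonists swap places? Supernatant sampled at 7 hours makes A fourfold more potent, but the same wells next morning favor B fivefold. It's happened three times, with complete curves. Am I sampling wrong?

Probably not. Three repeats with complete curves suggest a real time dependence, and my best bet is that A acts quickly but is lost overnight, while B equilibrates slowly and lasts. Assuming you're measuring a secreted reporter, each sample reflects everything accumulated since dosing.

I'd consider these causes, in order:

1. A is being depleted. RAR activation induces CYP26 enzymes, which clear retinoic acid and some close analogs, while many synthetic agonists resist them. Retinoids can also oxidize, isomerize in light, or stick to plastic. Redosing should restore some of A's overnight potency.

2. B is slow to reach its full effect. Slow uptake or receptor equilibration would make it look weak at 7 hours, then keep gaining apparent potency after A has settled. That alone could swap them.

3. Sampling disturbs the wells. Removing much of the volume, topping up with plain medium, or leaving the plate under bright light could change exposure. Take 10% or less and work under dim or yellow light.

Start by comparing the absolute EC50s you already have. If A's rises overnight, suspect loss. If B's falls while A's holds, suspect slow onset. Both could contribute to the twentyfold swing. To check onset, follow a direct target such as RARB by qPCR over the first several hours, with each compound at its overnight EC80.

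Next, run both curves in three sets of wells. Sample one as usual, leave one untouched until morning, and give the third fresh medium and compound at 7 hours. If the untouched wells still favor B, sampling is cleared. If refreshing selectively rescues A, depletion is likely. Include a stable reference such as TTNPB in each set, since changing medium also removes accumulated reporter.

If that leaves it unclear, measure both compounds by LC-MS at 0, 7 and 24 hours in medium with and without cells, which separates cellular clearance from instability or adsorption. Rescue by the CYP26 inhibitor talarozole would point to that pathway.

Report both EC50s with their sampling times, treating neither ratio as the true one, and rank the compounds at the exposure time that matches your intended use.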